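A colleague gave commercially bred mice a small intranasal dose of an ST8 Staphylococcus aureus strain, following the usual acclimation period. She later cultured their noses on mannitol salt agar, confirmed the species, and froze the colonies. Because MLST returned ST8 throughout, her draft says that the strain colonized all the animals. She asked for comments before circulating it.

Type the frozen colonies more finely than MLST, starting with spa sequencing alongside the inoculum stock. Bought mice can already harbor ST8 S. aureus, and those residents may shut out the incoming strain. Total failure could thus produce the very plates she took for total success.

A different spa type points to another strain. Since she has no baseline cultures, matches also need whole-genome comparison or a validated strain-specific marker. Fourteen random colonies per mouse will catch a 20% minority about 95% of the time. She should report the proportion of mice with confirmed inoculum and scale each CFU count by the fraction that matches. Until then, the draft can claim only ST8 carriage of unconfirmed origin.

Next time, she should culture noses and feces from every shipment before dosing, save the isolates, set carrier cages aside, and keep shams in separate cages. The evidence for such residents comes from one facility and gives no frequency, so screening is also how she will learn her own risk.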